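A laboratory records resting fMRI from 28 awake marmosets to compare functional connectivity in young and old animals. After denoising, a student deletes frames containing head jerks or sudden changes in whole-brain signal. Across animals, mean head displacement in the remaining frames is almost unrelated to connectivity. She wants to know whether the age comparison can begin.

**1. Is her evidence sufficient?**

No. Her average omits the worst movements and does not measure data loss. Heavily scrubbed animals can look still yet have noisier or biased connectivity.

**2. What should she add?**

She should correlate every connection, across animals, with the number of deleted frames and the proportion retained. Shuffling each measure among animals gives a null distribution. Observed and null densities should share over 95% of their area, a conventional target.

**3. What if only proportion retained fails?**

She should revisit denoising or exclusions, then repeat all three checks before comparing ages.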